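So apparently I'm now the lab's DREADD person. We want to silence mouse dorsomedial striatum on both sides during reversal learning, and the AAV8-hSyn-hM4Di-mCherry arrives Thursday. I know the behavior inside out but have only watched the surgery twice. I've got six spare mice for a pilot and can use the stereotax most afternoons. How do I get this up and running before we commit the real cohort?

Use two mice to learn the targeting and four to test the virus, and allow about six weeks.

1. Before Thursday, confirm protocol coverage and book an experienced surgeon to supervise your first sessions. On arrival, freeze the virus in 5 µL aliquots at −80 °C.
2. Inject dye in two terminal surgeries and section promptly. Start at AP +0.7, ML ±1.3 and DV −2.9 mm from skull at bregma. Level carefully, and move slightly lateral if dye enters the ventricle.
3. Give the other four 300 nL per side at roughly 3 to 5 × 10¹² vg/mL and 100 nL/min, waiting ten minutes before withdrawing. Use 1 to 2% maintenance isoflurane, warmth and your approved analgesia. Check for a droplet before each descent, since clogs are easy to miss.
4. After three to four weeks, compare vehicle with deschloroclozapine at 0.1 mg/kg IP, given 15 minutes before testing. Watch locomotion, omissions and latencies, which could mimic a learning deficit. CNO at 1 to 3 mg/kg, 30 minutes ahead, is fine if your lab already uses it.
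5. Map mCherry throughout striatum and neighboring structures. Confirm inhibition with slice recordings if available, or reduced task-evoked Fos.

I'd commit once three of four show confined bilateral expression. Include mCherry-only controls given the same drug, and habituate everyone to injections before reversal day.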